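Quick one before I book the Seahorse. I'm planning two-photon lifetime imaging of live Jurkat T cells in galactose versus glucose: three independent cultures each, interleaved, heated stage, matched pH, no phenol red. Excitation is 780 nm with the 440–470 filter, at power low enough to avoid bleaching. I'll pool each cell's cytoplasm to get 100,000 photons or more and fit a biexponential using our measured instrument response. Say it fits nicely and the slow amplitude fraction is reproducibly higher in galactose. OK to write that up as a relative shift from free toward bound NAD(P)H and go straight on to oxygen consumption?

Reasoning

The first thing I'd wonder is whether galactose could change some other fluorophore that lands in your slow component. Flavins are excited at 780 nm and respond to metabolism, but they emit mostly above 500 nm, so your filter largely excludes them. Lipofuscin should be minor in dividing Jurkats. Although 780 nm excites NAD(P)H less efficiently than shorter wavelengths, your photon count is ample for two components with a measured instrument response.

Next, does the measurement treat free and bound forms equally? Not quite, because binding shifts the emission toward the blue, so your window may favour bound molecules somewhat. That would matter for an absolute bound percentage, but the same weighting applies to both sugars and shouldn't create or reverse a difference between them.

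The cells could also differ in mitochondrial content, NADPH share or total pool size. The slow fraction could rise because free NADH falls, without any additional binding, but that is still a relative shift, and writing NAD(P)H already leaves the two cofactors unresolved. Pooling the cytoplasm likewise suits a claim about the overall balance. Temperature and pH, which affect lifetimes directly, are matched, while interleaving covers drift and low power limits photodamage. Reproducibility across independent cultures makes a single odd flask unlikely.

I don't see anything here that undermines your interpretation, and I'm fairly confident in it. Yes, write it up as a relative shift from free toward bound NAD(P)H, and book the Seahorse.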